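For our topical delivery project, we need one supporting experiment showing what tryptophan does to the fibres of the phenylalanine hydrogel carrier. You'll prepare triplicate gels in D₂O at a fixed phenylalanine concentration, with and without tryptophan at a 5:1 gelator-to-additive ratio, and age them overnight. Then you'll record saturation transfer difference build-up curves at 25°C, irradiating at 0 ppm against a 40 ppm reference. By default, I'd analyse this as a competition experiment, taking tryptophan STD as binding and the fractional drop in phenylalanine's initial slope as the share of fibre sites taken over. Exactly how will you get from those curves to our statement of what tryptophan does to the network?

I would first calculate the fractional STD, (I₀ − Isat)/I₀, for resolved signals of each amino acid, fit each gel's build-up to STDmax(1 − exp(−kt)), and take STDmax × k as the initial slope. Direct saturation is little concern, since 0 ppm is well clear of both solutes but within the very broad resonance of rigid fibres. Tryptophan STD would therefore support exchange between solution and the network.

Turning a drop in slope into site occupancy takes more. It works for a protein because the amount of receptor, its saturation behaviour and the reporter concentration stay constant when competitor is added. Here phenylalanine is both reporter and receptor, and fixing its total concentration does not fix its division between solution and fibre. Tryptophan is present during assembly, so it could change the amount of fibre, its thickness or its exchange kinetics.

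If tryptophan leaves more phenylalanine dissolved, less fibre has to saturate a larger free pool, and the slope falls without any displacement. Thicker bundles or slower release could do the same. Triplicates would simply reproduce these effects, and tryptophan could show STD in every case.

Because rigid fibres are invisible in solution spectra, we can measure the partitioning in the same tubes. I would add a fully relaxed quantitative proton spectrum of each gel against an external concentration reference, then subtract dissolved from total material for both amino acids. More dissolved phenylalanine would mean less network. An unchanged pool with a lower slope would indicate altered surface availability or exchange, with competition only one explanation. Missing tryptophan would indicate immobilisation, through either incorporation or separate precipitation.

Our statement would then say whether tryptophan contacts the fibres reversibly, how much it changes the assembled fraction of phenylalanine, and whether saturation transfer changes alongside it. I would not report a share of sites taken over, because that risks presenting a change in the network itself as competition.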